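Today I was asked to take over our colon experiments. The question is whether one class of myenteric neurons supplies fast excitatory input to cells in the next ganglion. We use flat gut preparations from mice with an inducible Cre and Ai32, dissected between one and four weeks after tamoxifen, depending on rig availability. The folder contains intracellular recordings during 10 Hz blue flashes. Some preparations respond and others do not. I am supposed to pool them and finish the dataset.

The spread in time since tamoxifen catches my eye. Opsin from a genomic reporter probably builds up over weeks, so the earliest preparations may glow without firing. Pooling them would mix failed stimulation with missing synapses. I will sort the files by days since induction, mark negatives without verified spiking as unresolved, and give new animals a fixed wait of no less than three weeks.

I am borrowing that number from one dorsal horn driver, and gut neurons may differ. To check, I will clamp labelled neurons at −70 mV, apply a 500 ms light step, and chart peak current across induction intervals.

Our train frequency also needs testing. Even with expression from development, some spinal populations manage 10 Hz while others falter at 2 Hz, and whether cell type, lighting or preparation is responsible remains untested. I will record spike success and jitter from rest at 0.1, 2 and 10 Hz on our rig. Provided the cells fire reliably, I will restart the connection survey with ten 5 ms pulses at 0.1 Hz.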